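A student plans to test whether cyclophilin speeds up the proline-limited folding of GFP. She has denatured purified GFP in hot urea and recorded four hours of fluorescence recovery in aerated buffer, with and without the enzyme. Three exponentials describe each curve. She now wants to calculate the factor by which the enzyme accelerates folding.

**Why might comparing the slowest rates mislead her?** That phase, typically 10–20% of recovery near 0.02 min⁻¹, may be immature protein completing its chromophore. An active enzyme could then look ineffective.

**How can she check?** She should denature with 5 mM dithionite, dilute into aerated buffer lacking it, and fit one exponential. A reoxidation rate matching her freely fitted slowest rate supports maturation, though indirectly.

**What should she calculate if they match?** She should exclude that phase from folding and divide the middle rate with enzyme by the middle rate without it.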